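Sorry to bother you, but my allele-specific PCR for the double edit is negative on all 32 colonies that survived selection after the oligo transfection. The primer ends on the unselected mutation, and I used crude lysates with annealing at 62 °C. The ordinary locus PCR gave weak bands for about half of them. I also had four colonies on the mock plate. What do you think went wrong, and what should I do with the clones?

I suspect the PCR, so keep the clones. Your ordinary locus PCR is struggling too, which points to inhibitory or dilute lysates and makes those 32 negatives unreliable. Try a few lysates at 1:5 and 1:20 alongside purified DNA. Improvement on dilution means inhibition. If you used proteinase K, inactivate it at 95 °C for 10 minutes.

Next, 62 °C may be too stringent. Check that the primer's 3′ base matches the mutant on the correct strand, then run a 54 to 64 °C gradient with non-proofreading Taq, using a synthetic double-mutant fragment and parental DNA as controls.

The clones could also carry only the selected edit, particularly if the second change lay near an oligo end, where it can be trimmed away. Four mock colonies suggest some background, but only about one in eight if plating was comparable and 32 was your total.

The quickest way to settle this is to purify DNA from 8 to 12 clones and Sanger sequence the ordinary amplicon across both sites, freezing all the clones meanwhile. If you find double edits, genotype the rest by sequencing. If you see only the selected edit, sequence the remainder before redesigning with both changes central and at least 15 bases of flank. For nuclease-free editing in mismatch-repair-deficient cells, you can also try shielding a change in the 5′ arm from trimming by making the three linkages immediately 3′ of it phosphorothioate. If neither edit appears, redo the kill curve before transfecting again.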